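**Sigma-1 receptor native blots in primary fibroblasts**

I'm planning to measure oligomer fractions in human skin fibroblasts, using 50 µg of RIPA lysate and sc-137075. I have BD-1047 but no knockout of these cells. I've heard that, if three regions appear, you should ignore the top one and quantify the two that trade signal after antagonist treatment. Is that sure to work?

No, but it is a reasonable provisional measure. The advice comes from heavily loaded ARPE-19 RIPA lysate, where your antibody detects a top region that is about equally strong with or without the receptor. Including that region makes the oligomer fraction too high. You share the buffer and antibody, which is good reason for the precaution, but it hasn't been established in fibroblasts, and a very large species could be real.

What settles it is matched knockout lysate beside wild type on the same native gel, equally loaded and unsaturated. An unchanged top region is excluded, one that disappears is counted, and one that only dims calls for less protein or another antibody. A tidy SDS-PAGE result can't make that decision for you.

With what you have, give intact cells vehicle or 2 µM BD-1047 for three hours and run the lysates together. Look for loss from the lower region and gain in the middle. If you see that shift, report middle/(middle + lower) for each lane, and state that you assigned the regions by their antagonist response.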